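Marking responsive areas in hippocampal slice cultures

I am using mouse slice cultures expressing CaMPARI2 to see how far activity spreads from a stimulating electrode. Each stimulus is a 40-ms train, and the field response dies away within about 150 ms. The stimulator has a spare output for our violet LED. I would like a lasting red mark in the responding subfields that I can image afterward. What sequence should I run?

Delay the LED, starting with a 250-ms pulse about 500-750 ms after each train begins. Flashing as soon as the field response ends seems efficient, but CaMPARI2 convertibility can lag well behind firing, probably reflecting calcium accumulation and a slow transition in the protein. An onset of 250 ms therefore risks dimmer, more variable marks.

These numbers are borrowed from fish escapes, and reports from different labs conflict, so test them in your cultures. Compare 250, 500, 750 and 1,000 ms with around ten slices per setting. Favor the one that consistently gives strong labeling in a target subfield picked in advance.

Build up signal over many short exposures. Reasonable starting values are 100 trains, 45 s apart, with 405-nm light near 1.1 W/cm², provided the slices stay healthy and field responses remain stable. Stimulate control slices identically, but finish each exposure as the train starts.

For every subfield, take red over green, divide by the corresponding control median, and report the log2 value. If contrast disappoints, reconsider the onset before increasing power.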